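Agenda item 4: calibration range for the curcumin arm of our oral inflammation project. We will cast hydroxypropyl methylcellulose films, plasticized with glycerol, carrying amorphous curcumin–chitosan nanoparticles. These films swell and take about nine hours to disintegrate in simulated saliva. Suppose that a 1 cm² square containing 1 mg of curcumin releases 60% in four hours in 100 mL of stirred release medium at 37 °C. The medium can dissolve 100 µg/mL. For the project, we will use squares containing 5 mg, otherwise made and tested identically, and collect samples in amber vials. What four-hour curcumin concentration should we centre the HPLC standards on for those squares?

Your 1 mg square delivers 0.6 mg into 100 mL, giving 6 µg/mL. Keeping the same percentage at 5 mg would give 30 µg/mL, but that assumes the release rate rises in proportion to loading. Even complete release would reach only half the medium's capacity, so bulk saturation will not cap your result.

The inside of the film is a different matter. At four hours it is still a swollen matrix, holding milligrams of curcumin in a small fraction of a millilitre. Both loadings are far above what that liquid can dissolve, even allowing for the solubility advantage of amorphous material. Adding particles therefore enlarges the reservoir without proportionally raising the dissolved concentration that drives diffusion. As water enters, the amorphous particles dissolve into a supersaturated solution that must cross the gel to escape. Does it stay dissolved long enough? The barrier persists for nine hours, and a more crowded film offers more opportunities for precipitation, with less polymer per milligram to delay it. Once a less soluble solid forms, it draws down the dissolved concentration and the reservoir becomes much less available. Heavier loading could therefore lower the mass released as well as the percentage.

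Whether that effect wins cannot be calculated from your single loading. Experimental measurements indicate that slowly disintegrating HPMC tends to release only a few percent at around 5 mg per square centimetre. That knowledge rests on few formulations, and the precipitation is inferred. For your squares it means roughly 0.1 to 0.3 mg, or 1 to 3 µg/mL.

Centre the standards near 2 µg/mL and span about 0.2 to 10. The risk is a result well under the light square's 6 µg/mL, so try one square of each loading before preparing the full set.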